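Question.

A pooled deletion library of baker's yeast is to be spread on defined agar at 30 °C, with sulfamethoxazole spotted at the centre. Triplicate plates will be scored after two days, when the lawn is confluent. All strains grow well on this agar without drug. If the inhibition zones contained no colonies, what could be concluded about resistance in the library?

Model answer. The endpoint comes from unhindered cells but is applied to hindered ones. Until enough time passes, a low rate cannot be distinguished from inability. Similarly, a half-hour recording suited to other mammals understates the oxidative burst of horse blood, which peaks later for reasons that remain unknown.

Here the lawn sets the clock, while any resistant yeast near the drug may still be partly inhibited. Neither replication nor healthy drug-free growth excludes this. The error would be to declare resistance absent when colonies were merely too small to see.

One could conclude only that none was visible yet. In laboratory E. coli, sulfonamide zones need about a week to reveal resistant deletions, despite 48 hours sufficing for other classes. A comparable lag in yeast is a suspicion that needs testing. Keep the plates for at least seven days, photograph them daily alongside parent-only controls, and score once any excess of library colonies stops increasing.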